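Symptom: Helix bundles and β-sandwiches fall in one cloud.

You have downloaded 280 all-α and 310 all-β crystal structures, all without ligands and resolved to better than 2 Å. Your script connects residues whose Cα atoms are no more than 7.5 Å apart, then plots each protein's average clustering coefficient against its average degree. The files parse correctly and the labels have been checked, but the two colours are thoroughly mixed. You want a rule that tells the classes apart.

Likely cause: The contact distance is too generous. At 7.5 Å, both kinds of fold are rich in triangles. Around 5.5 Å the same two averages separate well, probably because contacts two and three residues apart still close triangles in helices while sheets retain few. Test the distance before replacing the descriptors.

Remedy:

1. Regenerate unweighted networks from 5.0 to 8.5 Å, using 0.1 Å increments up to 6 Å. Keep links between sequence neighbours. Coarse increments can miss the window, since at 5.0 Å clustering nearly vanishes and the classes trade places.
2. For every network, compute k = 2E/N from its E links and N residues. Compute C by averaging 2t/[d(d−1)] over residues, where d is the degree and t is the number of links among that residue's neighbours.
3. Set aside whole families for testing. Keep hundreds of proteins in the analysis, because small samples can conceal overlap.
4. Fit a logistic regression on k and C at each distance, and pick the distance using training data alone.
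5. Report test accuracy for each class and the width of the useful range. Describe any overlap as applying only to the distances tried.

If the window is too tight: With complete heavy-atom coordinates, link only consecutive residues, hydrogen-bond donors and acceptors within 3.8 Å (main or side chain), side-chain carbons of hydrophobic residues within 5.0 Å, side-chain nitrogen and oxygen of oppositely charged residues within 6.0 Å, and disulfide sulfurs within 2.2 Å. Adjust the hydrogen-bond limit first, expecting separation from roughly 3.4 to 5.0 Å. Linking every heavy-atom contact will not do the job.

Limits: Support for these settings comes from well-resolved, ligand-free crystal structures, so rely on your own test families for accuracy. Mixed α+β and α/β folds overlap both classes.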